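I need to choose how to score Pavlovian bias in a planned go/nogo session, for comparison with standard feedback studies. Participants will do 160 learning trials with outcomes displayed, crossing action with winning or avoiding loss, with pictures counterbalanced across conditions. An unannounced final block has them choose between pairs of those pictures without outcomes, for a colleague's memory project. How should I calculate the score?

Unequal picture appeal is the usual concern, and counterbalancing covers it.

The session does mix trials with and without visible consequences, and people may respond differently once results vanish. Interleaved silent go/nogo blocks tend to reduce pressing for loss cues and enlarge measured bias, possibly through caution or a weaker sense of control. For that to reach my score, though, the silence would have to affect the scored trials. All of mine have feedback and finish before anyone knows that a silent block is coming.

The standard calculation therefore applies. I'll take each participant's four accuracies over the 160 learning trials, compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), and compare it with the feedback studies as usual.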